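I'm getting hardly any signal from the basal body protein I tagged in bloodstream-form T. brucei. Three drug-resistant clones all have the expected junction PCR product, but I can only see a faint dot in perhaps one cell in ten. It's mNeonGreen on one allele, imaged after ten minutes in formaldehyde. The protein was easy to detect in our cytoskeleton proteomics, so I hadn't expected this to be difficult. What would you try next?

I'd image the cells live and as detergent-extracted cytoskeletons before making another line. Most likely you have a small amount of protein whose signal is being lost to fixation and background. Proteomics pools millions of enriched cytoskeletons, so easy detection there can still mean few copies per basal body, and only about half of yours are tagged.

For live imaging, wash into PBS with glucose, since the medium fluoresces, and look within fifteen minutes. For cytoskeletons, settle cells on polylysine, extract for about a minute in 0.25 to 0.5% NP-40 in PEME, rinse and image unfixed. Use a high-NA objective, exposures of one to two seconds for cytoskeletons, and stacks at 0.3 micron steps. Focus in phase to avoid bleaching, and include parental cells. A real dot should sit beside the Hoechst-stained kinetoplast. If most cells now have one, you have your method.

If it remains one in ten, the next possibility is cell cycle regulation. Score kinetoplasts and nuclei in about 200 cells. Positives concentrated at one stage suggest transient recruitment, whereas positives scattered across stages suggest you are still at the detection limit.

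The third possibility is that the tag destabilises the protein, hinders targeting or changes expression by replacing a UTR. All three clones would share that problem, and junction PCR wouldn't reveal it. Sequence the product to check the frame, and blot cytoskeletons for a full-length fusion. If it is absent or truncated, tag the other end. N-terminal tagging preserves the 3' UTR, which carries much of the regulation. Check which terminus worked in TrypTag, and whether your proteomics came from procyclics, as bloodstream forms may simply express less.

If the fusion is intact but dim, tag the second allele, which should roughly double the signal. My fallback would be a 10xTy tag and immunofluorescence on methanol-fixed cytoskeletons, with YL1/2 marking the mature basal body. I'd leave overexpression until last because it can give misleading localisation.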